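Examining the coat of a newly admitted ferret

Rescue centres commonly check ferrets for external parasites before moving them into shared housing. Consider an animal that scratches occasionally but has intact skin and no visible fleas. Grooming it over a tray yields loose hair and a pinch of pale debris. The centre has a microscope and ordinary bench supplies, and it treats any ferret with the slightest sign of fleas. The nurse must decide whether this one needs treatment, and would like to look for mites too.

Use a wet-paper test alongside microscopy. Putting everything on a slide seems efficient, since mites require one anyway, but magnification does not guarantee that a trace will be noticed. Flea dirt is largely dried blood. In oil it remains a fragment among many others, whereas in water it spreads into a conspicuous stain. This probably explains why, in dogs, microscopy misses something approaching half of detectable positives and paper only about a tenth. The gap lies mainly in samples with a particle or two. Either method usually finds heavy contamination.

1. Work through the whole coat with a fine flea comb over a clean surface, keeping bloody crusts out. Proceed even if the debris looks clean.
2. Remove the hair and divide the debris equally before adding liquid, because the same material cannot serve both tests.
3. Scatter one portion on white blotting paper. Add three drops of water and leave it to dry for ten minutes.
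4. While waiting, mount the other portion in liquid paraffin. Lower the condenser, use moderate light and scan the entire coverslip in rows at ×40 total magnification. Look for dark red, comma-shaped or round particles, and note mites and eggs.
5. Tap the back of the paper to shed the debris, then inspect it for reddish halos.
6. Record flea dirt as present if there is a single halo or characteristic particle. Record it as not detected only if both portions are negative.

Blood from the skin also stains paper, so look for scratches whenever paper alone is positive. Halving leaves less material for finding mites, so collect more if you still suspect them after a negative slide.

The proportions above rest on limited evidence and are not true sensitivities. They may not hold in ferrets, and in combed cats carrying more dirt the methods perform similarly. Record the two results separately to learn what each contributes in your animals.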